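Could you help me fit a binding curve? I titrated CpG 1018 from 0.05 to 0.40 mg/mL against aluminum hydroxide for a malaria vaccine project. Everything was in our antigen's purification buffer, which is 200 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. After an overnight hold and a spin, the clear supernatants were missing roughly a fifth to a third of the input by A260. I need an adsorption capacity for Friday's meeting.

Hold off on fitting. That much phosphate makes aluminum hydroxide negative, so it should bind little CpG. Meanwhile, 0.05% LDAO can deplete unbound CpG, apparently by precipitating it, even in neutral saline that stays clear. Simply omitting aluminum gives a control vulnerable to the same loss. Findings vary between labs, so check your own system:

1. Sum the LDAO from all stocks. Make replicate aluminum-free CpG samples at zero, expected carryover and 0.05% LDAO, then hold and spin as before.
2. Read against matched blanks. Concentration in mg/mL is A260 × dilution/(25.6 × path length in cm).
3. Divide by the zero-detergent result. This recovery is your deciding measurement. If it is low, drop buffer ingredients individually to confirm why.
4. Repeat the titration only where recovery is complete within error. Calculate binding as 1 − supernatant/control, and check the CpG-free adjuvant's zeta potential before fitting.

For strong adsorption, try loading CpG onto aluminum hydroxide in about 2 mM phosphate before introducing antigen. Then verify recovery in the finished mixture and after storage.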